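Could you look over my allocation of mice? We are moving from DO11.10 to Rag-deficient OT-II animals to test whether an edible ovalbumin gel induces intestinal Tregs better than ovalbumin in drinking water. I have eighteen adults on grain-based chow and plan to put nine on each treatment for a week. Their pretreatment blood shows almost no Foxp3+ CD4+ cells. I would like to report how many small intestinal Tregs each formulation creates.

Reserve some of those mice for no-ovalbumin controls, because blood cannot tell you what the intestine already holds. Your previous strain shows why. Rag-deficient DO11.10 mice never given antigen can have higher gut Treg percentages than wild type, with an essentially negative thymus and nearly negative spleen. Results vary between labs, and OT-II may have no such background, so check first.

1. Examine thymus, spleen, small intestinal lamina propria and epithelium in a few untreated mice, alongside wild type.
2. Run plain-gel and plain-water controls on the same chow, adding animals as needed.
3. Record counts and percentages, and subtract each formulation's own control within each tissue.
4. Rear a later cohort on purified casein diet from before weaning, and measure its baseline afresh. In DO11.10, this diet removes only part of the background.
5. Judge thymic contribution from the thymus itself. Gut background cells can look thymic by Helios, Neuropilin-1 and DNA demethylation.
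6. If Tregs are already present, transfer sorted naive Foxp3-negative cells into congenic hosts to distinguish creation from expansion.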